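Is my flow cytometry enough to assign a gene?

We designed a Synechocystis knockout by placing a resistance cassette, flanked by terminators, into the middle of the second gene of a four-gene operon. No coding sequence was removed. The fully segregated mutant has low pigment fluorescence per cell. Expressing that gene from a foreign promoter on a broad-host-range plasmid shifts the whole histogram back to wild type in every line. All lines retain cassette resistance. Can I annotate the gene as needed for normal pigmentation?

You need to look at genes three and four first. A designed cassette can silence them just as a transposon can, and the coding sequence behind it matches your plasmid. A crossover there would place the foreign promoter and an intact gene ahead of both, leaving resistance in place. Independent replication does not prevent this. Uniform histograms cannot exclude it either, because every line may have changed alike, and an empty vector has no matching sequence to test it with.

Take RNA from the cultures going into the cytometer, including wild type, mutant, vector control and rescued lines. Run RT-qPCR for genes three and four. Then check the rescued lines for vector-to-chromosome junctions by PCR, and for cassette loss with primers outside the cloned segment. The recombination explanation rests on limited, indirect evidence, so let these measurements decide.

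Normal fluorescence with both genes still silent means yours suffices for rescue. If their expression has returned, make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and recheck expression before annotating.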